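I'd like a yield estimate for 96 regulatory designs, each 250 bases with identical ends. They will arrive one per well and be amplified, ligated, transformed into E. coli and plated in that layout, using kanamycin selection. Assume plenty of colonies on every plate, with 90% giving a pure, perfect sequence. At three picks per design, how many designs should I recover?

Mutant clones might seem the threat, but at 90% success, three independent picks all fail only once in a thousand times.

Your plan does resemble a risky one, in which diverse sequences go through one recovery step and emerge in altered proportions. Probes against a single gene in the 10x Flex assay, for example, can return hugely different counts. Cloning a pool can similarly leave some designs so rare that picking hardly finds them, making amplicon forecasts optimistic.

That requires designs to share a population of colonies, where one can take another's place. Yours stay apart from delivery to plating. A design giving fifty colonies receives the same three picks as one giving five thousand.

Use the standard estimate, 96 × (1 − 0.1³), which is about 95.9. You should usually recover all 96 and occasionally miss one. Pick three colonies from each plate and sequence them as planned.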